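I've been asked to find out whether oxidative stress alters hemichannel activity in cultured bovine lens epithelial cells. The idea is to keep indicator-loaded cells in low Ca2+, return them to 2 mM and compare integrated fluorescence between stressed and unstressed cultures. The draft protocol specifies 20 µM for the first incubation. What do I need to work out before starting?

These traces arise because low Ca2+ opens hemichannels, restored Ca2+ enters, and the indicator follows the cytosolic response over the next several minutes. My area will therefore include any delayed response as well as the first influx.

That makes me question the 20 µM. In HaCaT cells overexpressing Cx26, a large, slow wave follows the spike when they start at 60 µM and vanishes when they start at 20 µM. I don't know whether lens cells share this behaviour, but if they do, I could mistake a poor signal for quiet channels.

I'll try both levels in replicate, with and without a validated hemichannel blocker. Each dish gets 15 minutes at room temperature, a baseline, add-back to 2 mM and ten minutes of imaging. Then I'll compare the gaps between blocked and unblocked areas.

If neither level yields a wave and a clear gap, I'll check connexin expression and try starting higher. Otherwise I'll use 60 µM, unless 20 µM keeps the wave and separates the controls clearly and at least as well.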